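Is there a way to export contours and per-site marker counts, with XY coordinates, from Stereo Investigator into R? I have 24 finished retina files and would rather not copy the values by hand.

Yes. I'd save the tracings as XML and read them with the xml2 package in R, which gives you contours and markers together. Menu names vary between versions, so try one retina first.

1. Open the data file and use Save As to make a copy in MBF XML format. Keep the original, and name the copies consistently by animal and eye.
2. Inspect the XML in a text editor. You should find contour and marker elements containing points with x, y and z attributes, normally in micrometres.
3. Load it with `doc <- xml_ns_strip(read_xml(f))`, then get the markers with `p <- xml_find_all(doc, "//marker/point")`. Extract coordinates with `as.numeric(xml_attr(p, "x"))`, and likewise for y. Do the same for each contour, keeping its name and point order so that the outline and optic disc stay separate. Keep marker names too if you counted several cell types.
4. Assign markers to sites using your grid spacing and origin, with `floor((x - x0) / dx)` and the equivalent for y. Choose the origin so that each counting frame falls entirely within one grid cell, and undo any grid rotation first.
5. Add the sampled sites with no cells as zeros, since they leave no markers and omitting them inflates density. Keep skipped or damaged sites as missing. Divide counts by frame area in mm² to get density.
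6. Wrap this in a function and run it over all 24 files with `lapply`, adding the filename as a column.

You can also export the optical fractionator results to Excel from the probe run list and read them with readxl. That is easier if your version lists counts by site with their positions, and it provides totals to check against either way. If you want isodensity maps, Garza-Gisholt and colleagues (2014, PLoS ONE) published R scripts for this workflow.

Before running the batch, plot one retina with `asp = 1` and check that it isn't mirrored vertically.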